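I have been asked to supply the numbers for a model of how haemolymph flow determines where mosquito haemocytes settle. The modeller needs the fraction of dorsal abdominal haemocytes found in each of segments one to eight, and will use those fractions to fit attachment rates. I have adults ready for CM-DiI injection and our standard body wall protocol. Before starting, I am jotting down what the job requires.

Normally I would dissect and then count, but that disrupts flight muscle, which soaks up CM-DiI and hides first-segment haemocytes. That segment's share would shrink, every other share would swell, and the fitted rates would inherit the error.

I will therefore keep each labelled, chilled mosquito in one piece, dorsal surface uppermost, wings deflected and thorax free of pressure. I can count all eight segments through the cuticle and divide each count by their sum. I must tell the modeller that deep cells and those under heavy pigment may go unrecorded.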